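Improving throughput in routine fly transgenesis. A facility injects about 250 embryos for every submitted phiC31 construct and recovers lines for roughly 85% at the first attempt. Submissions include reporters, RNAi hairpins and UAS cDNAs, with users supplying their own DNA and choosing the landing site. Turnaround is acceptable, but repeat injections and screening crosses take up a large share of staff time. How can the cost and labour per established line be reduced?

I'd start by standardising the DNA and landing sites, then cut the work spent on constructs that have already succeeded. With 85% working first time, the injection method is probably sound. First, sort last year's records by site, construct size and submitter. Low survival usually points to DNA contaminants or handling, while plenty of fertile adults without transformants points to the construct, site or integrase.

1. Set DNA requirements. Ask for a column midiprep and whole-plasmid sequence confirming attB and the marker, with a digest for hairpins. Dilute ordinary plasmids to about 200 to 400 ng/µL and spin before loading. Prepare the DNA yourself for repeat offenders. For untagged Wnts, suggest a gypsy-insulated UAS backbone, since several can kill injected animals in pUASTattB, probably through promoter leak. This varies between labs for Wg, so check for construct-specific larval or pupal death before repeating a failed injection.
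2. Offer two or three default sites, such as attP2, attP40 and VK33, with germline integrase in the stock. This lets you share egg collections. Charge more for other sites and large constructs.
3. Inject fewer embryos for easy jobs. Trial 100 to 150 for small plasmids at your best sites, keeping 250 for difficult ones. Expand only if the savings outweigh the extra repeats.
4. Pool the crosses. Put two or three injected males, or three to five females, in each vial with partners. Treat each positive vial as one independent event and stop screening at two.
5. Shorten stock building. Cross directly to a white-eyed balancer stock, and use a virginising stock to reduce collecting. Offer unbalanced transformants as the cheapest service.
6. Trial plasmid pooling for batches going to one site. Mix three to five similarly sized constructs and identify the lines by PCR. This suits libraries, but chasing the last missing construct can erase the savings on small orders.

I'd introduce the DNA checks and pooled crosses first, since they cost little, and then test reduced embryo numbers on alternate submissions for a couple of months. Judge each change by staff hours per verified line, including repeats. If injection labour still dominates, compare your full cost with outsourcing routine constructs.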